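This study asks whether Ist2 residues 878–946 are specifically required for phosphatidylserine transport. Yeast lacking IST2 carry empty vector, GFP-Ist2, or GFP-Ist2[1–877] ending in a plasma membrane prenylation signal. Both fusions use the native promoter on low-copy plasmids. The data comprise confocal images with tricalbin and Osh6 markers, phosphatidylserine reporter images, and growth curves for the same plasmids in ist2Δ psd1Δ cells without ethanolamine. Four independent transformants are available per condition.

The constructs will be compared directly. Truncated Ist2 becomes hard to interpret when its long disordered linker is left unattached at one end, because it then tends to mislocalize and apparently aggregate. Here the prenylation signal supplies the second attachment, so no redesign is needed.

1. Each transformant will count as one replicate, and images will be scored blind.
2. Cortical GFP intensity and tricalbin overlap will be reported for both fusions. Since laboratories' results with altered tethers are mixed, the analyst will confirm the expected patches in these images.
3. Osh6 recruitment will be expressed as the cortex-to-cytosol ratio, with empty vector as the baseline.
4. The reporter's plasma-membrane-to-interior ratio will be the primary outcome, and growth rate will be secondary. Differences from full-length will be given with 95% confidence intervals.

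Rescue comparable to full-length will mean that another anchor can replace these residues for transport. A deficit despite normal localization and recruitment will suggest an additional contribution from the native end. Neither outcome addresses whether tethering itself is dispensable.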